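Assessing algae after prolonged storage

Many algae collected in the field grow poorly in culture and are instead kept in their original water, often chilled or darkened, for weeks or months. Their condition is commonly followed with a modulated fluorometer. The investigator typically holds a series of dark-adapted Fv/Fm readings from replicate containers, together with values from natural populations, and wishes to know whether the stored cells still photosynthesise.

Matching the natural values does not settle the question. A ratio of about 0.5 can occur both in active populations and in stored cells with no detectable electron transport, because it expresses only the potential efficiency of the photosystem II still fluorescing.

Record a rapid light curve at the outset and at each sampling, initially weekly. After consistent dark adaptation of five minutes or longer, measure Fv/Fm, then raise irradiance E through nine 20-second steps sufficient to saturate fresh material. Calculate relative transport as rETR = 0.5E(Fm′ − F)/Fm′, where F and Fm′ are steady and maximum fluorescence in the light. Fit measurable responses to E/(aE² + bE + c), and follow the maximum, 1/(b + 2√(ac)), over time. Confirm absent responses against a filtered blank and active algae, and inspect the cells for pigment loss, collapse and chytrids.

Reserve the word "active" for samples with measurable transport. With Fv/Fm alone, state only that variable fluorescence remains. How commonly the measures diverge is poorly known, and judging whether unresponsive cells are dead requires repeated curves over at least a week in favourable conditions.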